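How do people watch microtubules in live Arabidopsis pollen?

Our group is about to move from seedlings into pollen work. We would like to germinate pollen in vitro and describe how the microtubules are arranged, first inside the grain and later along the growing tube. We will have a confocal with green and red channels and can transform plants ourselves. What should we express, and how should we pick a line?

Nearly everyone reaches for tagged tubulin, and in Arabidopsis grains you should expect mostly a haze or very little signal. The microtubules are there, as antibody staining shows. Even a pollen isoform with its native promoter in its own mutant doesn't cure this, and the explanation is still open. The next thought is usually EB1, but as LAT52-driven mCherry fusions, EB1a and EB1b fill the cytoplasm while EB1c goes to the vegetative nucleus.

Express **LAT52::mCherry-MBD**, with mCherry in front of the MAP4 microtubule-binding domain. In Col-0 it works from soon after hydration through tube growth. If red is taken, mEGFP-MBD labels hydrating grains too.

Reports from different labs are mixed for all these markers, so pick your line by testing it:

1. Gather two or three MBD lines, plus two or three of any reporter you already own.
2. View grains that have had 10 to 30 minutes in medium. Don't be put off by uniform MBD fluorescence in dry pollen or a barely visible early signal around the sperm cells and vegetative nucleus. A cage-like mesh develops centrally before the tube emerges.
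3. View tubes at 2 hours. Look for long bundles down the shank and short microtubules in the subapical region.
4. Give each stage 15 minutes in 1.5 μM oryzalin, and give a parallel sample DMSO alone. Real microtubule filaments or comets disappear only in the oryzalin.
5. Put your candidate beside wild type for immunostaining, germination, growth rate and fertility. A homozygous MBD line with middling fluorescence does the job.

For a second view of the tubes, native-promoter mScarlet-TUB4 or mScarlet-TUB9 in the respective mutant does show filaments at that stage.

If something you already own passes in both grains and tubes, keep it. Otherwise, build the project on mCherry-MBD.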